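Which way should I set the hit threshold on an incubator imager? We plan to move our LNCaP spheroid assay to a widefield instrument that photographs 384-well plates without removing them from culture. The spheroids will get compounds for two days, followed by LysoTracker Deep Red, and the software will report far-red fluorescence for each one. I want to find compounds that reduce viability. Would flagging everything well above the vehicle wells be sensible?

Look for a drop. Although LysoTrackers have a reputation as cytotoxicity markers, total Deep Red fluorescence in LNCaP spheroids treated for two days falls with dose and usually follows ATP. Your threshold would miss active compounds.

Run one dose-response plate first. After the two days, stain with 20 nM dye for about 8 hours, export total intensity, mean intensity and area separately, and then measure ATP in those same wells. If signal per unit ATP changes with dose, choose another viability readout. If the total follows ATP, call hits by its decline.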